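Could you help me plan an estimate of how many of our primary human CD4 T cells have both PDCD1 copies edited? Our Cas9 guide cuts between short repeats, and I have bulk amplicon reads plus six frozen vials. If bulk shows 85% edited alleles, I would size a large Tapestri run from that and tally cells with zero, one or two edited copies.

Check your bulk reads for long deletions, which nearby repeats can promote. At a PDCD1 site yielding many in primary human T cells, Tapestri finds substantially fewer edited alleles than bulk, with a shortage of deletions exceeding about 40 bp. Missed alleles can distort your one-copy versus two-copy tally, however many cells you sequence.

If yours are plentiful, budget provisionally on the uncalibrated fraction of all bulk reads carrying small indels. Then thaw one vial for both assays and compare indel-length histograms as shares of all alleles. If long deletions alone fall short beyond replicate scatter, flag the tally as possibly distorted and size from that vial's single-cell rate.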